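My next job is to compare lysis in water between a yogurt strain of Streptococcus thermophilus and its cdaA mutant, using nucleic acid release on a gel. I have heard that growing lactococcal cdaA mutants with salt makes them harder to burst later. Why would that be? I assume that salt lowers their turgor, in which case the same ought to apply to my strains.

I should separate the effect from my explanation of it. Cefuroxime-sensitive, partially defective Lactococcus lactis cdaA mutants do lyse less after growth with 0.05-0.2 M NaCl, even once washed. Lower turgor is plausible, because supplying glutamine, which becomes the osmolyte glutamate, makes a fragile mutant lyse more. But an altered wall could also account for the protection.

The effect hasn't been established in S. thermophilus, so I'll let a small comparison choose my medium. Both strains will grow in our usual broth and in unsalted glucose-yeast extract broth (per liter, 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4).

I'll harvest 1.5 mL at about OD600 0.5 and wash with full-strength, then tenth-strength, buffer (0.1 M K2HPO4, pH 6.5, 10 mM MgSO4). After resuspending in 100 µL of water, I'll spin within a minute and load 20 µL of all four supernatants on one gel.

If our usual broth distinguishes mutant from parent, I'll keep it. If only the unsalted broth does, I'll switch.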